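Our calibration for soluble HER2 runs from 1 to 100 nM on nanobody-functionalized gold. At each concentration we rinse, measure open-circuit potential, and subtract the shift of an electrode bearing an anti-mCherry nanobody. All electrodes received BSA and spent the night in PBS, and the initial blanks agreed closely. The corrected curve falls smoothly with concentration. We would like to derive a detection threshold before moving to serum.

Start with what the curve contains: D(c) = S(c) − R(c), the sensor shift minus the control shift at concentration c. A falling S and a rising R produce the same D. Adding HER2 also adds protein, which can push R upward without staying attached, even after BSA. Smoothness therefore proves little, and a threshold built from blanks omits this error altogether.

For D to represent binding, R must first be flat. Replace the overnight PBS with 10 nM lysozyme in 1× PBS at 4 °C for every electrode. Afterwards, use a 1× PBS rinse, a 15-minute room-temperature blank incubation, and a rinse and baseline in 0.001× PBS. Recalibrate with 15-minute incubations at physiological ionic strength, rinsing and reading likewise.

Plot S and R individually. Only S should follow concentration. Because binding lowers potential, it follows that

threshold = mean − 3 × standard deviation,

using the shifts of protein-exposed controls.

Experience with this conditioning is confined to one surface chemistry. Check HER2-free serum on conditioned and unconditioned spares, and challenge the sensor with unrelated proteins.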